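Fluorescent marker enzymes are meant to reveal the Golgi without disturbing it. Normal yeast tolerates these fusions, yet in a trafficking mutant the tagged strain can be unobtainable, probably because the tag weakens an already impaired cell wall pathway. The general point is that a label's harmlessness depends on what else has been changed.

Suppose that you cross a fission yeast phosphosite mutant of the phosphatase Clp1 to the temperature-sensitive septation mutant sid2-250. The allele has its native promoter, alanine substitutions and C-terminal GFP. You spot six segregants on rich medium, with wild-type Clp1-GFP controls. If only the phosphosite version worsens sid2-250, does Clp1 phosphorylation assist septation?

Notice that a label is combined with other alterations. Added bulk can disturb contacts in ways that show only once something else is compromised.

| Golgi imaging | This cross |
|---|---|
| Fluorescent marker | GFP |
| Impaired trafficking | Substitutions plus sid2-250 |
| Healthy tagged wild type | Harmless wild-type Clp1-GFP |
| Missing strain | Possibly misleading enhancement |

You might therefore assign phosphorylation a helpful role that it lacks. The microscopist can choose another marker protein, but your subject is Clp1 itself, so the tag must go.

Budding yeast shows that even the sign can change. There, net1-6cdk-TEV-9Myc reportedly worsens mitotic exit mutants, while untagged net1-6cdk suppresses them. This concerns one allele and is unexplained, so for Clp1 it is grounds for checking. The wild-type fusion cannot reveal an effect requiring both GFP and substitutions. Before crossing, install only the substitutions at the native locus, sequence the entire gene, and plan to spot double mutants both below and above the growth limit of sid2-250.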